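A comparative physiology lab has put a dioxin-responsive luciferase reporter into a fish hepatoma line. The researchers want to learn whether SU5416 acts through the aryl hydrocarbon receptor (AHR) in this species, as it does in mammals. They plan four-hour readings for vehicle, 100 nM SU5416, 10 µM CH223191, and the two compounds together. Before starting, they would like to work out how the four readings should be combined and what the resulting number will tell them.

Each reading arises as background light plus light from luciferase made after activated AHR and its partner ARNT bind the reporter's response elements. Agonist alone minus vehicle therefore isolates induction. Combination minus antagonist alone isolates induction with the antagonist present. Their ratio is the retained fraction:

R = (combination − antagonist alone) / (agonist alone − vehicle).

Suppose a fraction f of the induction depends on AHR, and the antagonist removes a fraction b of that part. Then R = 1 − f × b. Reading R as the AHR-independent share assumes that b equals 1. If b is near zero, R is near 1 even when all induction depends on AHR.

That is the expected case for SU5416 in short mammalian hepatoma assays, where 100 nM plus 10 µM CH223191 should read close to agonist alone. The hundredfold excess does not determine b, because the antagonist is ligand-selective and this potent agonist may be saturating. The evidence is slim, other labs report mixed outcomes, and fish cells may differ, so the two unknowns must be examined separately.

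1. R needs a solid denominator, so first obtain a time course and dose-response curve. SU5416 induction can fade completely within 24 hours.
2. To see whether b can be large, titrate the antagonist against fixed SU5416 and against 1 nM TCDD. Troubleshoot if TCDD is not blocked.
3. To see why b might be small, titrate SU5416 to below its EC50, with and without 10 µM antagonist. Inhibition only at low doses suggests competition. Little shift throughout, with TCDD blocked, suggests selectivity.
4. Because 1 − R may be small, plan about 16 × (SD / difference)² independent replicates per group for 80% power at 5% significance. Otherwise, report a confidence interval without claiming no inhibition.
5. To find f, compare AHR-deficient cells with wild-type or restored cells, covering each AHR gene the fish expresses. Confirm through ARNT deficiency or competitive binding. In mammalian cells, SU5416 needs both proteins despite resisting the antagonist.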